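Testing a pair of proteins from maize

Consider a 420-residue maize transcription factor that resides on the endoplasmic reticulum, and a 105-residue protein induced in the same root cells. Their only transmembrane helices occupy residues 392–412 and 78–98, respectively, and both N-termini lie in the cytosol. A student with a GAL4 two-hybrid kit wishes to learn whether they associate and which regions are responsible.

Although transcription is the readout, membrane anchors need not prevent a selective signal. How anchored fusions reach the reporter genes is unknown. Discarding the anchor, however, may remove a binding surface or disturb the partners' alignment, producing a false negative.

The student should therefore begin with residues 1–420 and 1–105, retaining the stop codons and placing each GAL4 domain at the N-terminus. Residues 1–391 and 1–77 supply the comparison. All four intact and truncated combinations are scored in both bait–prey orientations, without histidine and, more stringently, without adenine. Empty vectors reveal autoactivation, and an unrelated tail-anchored ER protein reveals nonspecific association.

Given negative controls, growth of the doubly truncated pair means that the cytosolic domains suffice. Growth confined to intact pairs indicates anchor dependence, provided the deletions are expressed. It does not establish helix contact, since truncation also changes localization. Further mapping trims from the N-terminus, with controls repeated.

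This practice rests mainly on one plant protein family, so positives require co-localization and reciprocal co-immunoprecipitation.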